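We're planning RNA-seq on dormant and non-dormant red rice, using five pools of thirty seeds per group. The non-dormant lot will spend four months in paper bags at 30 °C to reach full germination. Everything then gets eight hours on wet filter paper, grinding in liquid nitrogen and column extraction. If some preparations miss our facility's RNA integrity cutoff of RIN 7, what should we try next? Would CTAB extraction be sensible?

Look at what separates your lots before they reach the filter paper. A state acquired earlier can survive the move into common conditions. Some cancer cells, after several days in low serum, barely form colonies even in agar containing full serum. Nobody knows why, and the empty wells are easily mistaken for a failed assay.

Your months at 30 °C invite a similar mistake. Low scores would look like bad preparations, and you could use up your seeds changing protocols, only to have the entire non-dormant group rejected.

Red rice afterripened this way gives RINs around 6 to 7, against 8 to 9 when dormant, probably in part because storage damages RNA. It still germinates fully, and early imbibition doesn't restore the score. So first extract both lots together and examine the pattern. Troubleshoot, perhaps with CTAB, only if dormant controls also drop, replicates are erratic or values fall well below 6. Otherwise, record the gap as a treatment effect confounded with dormancy. Ask the facility now to accept values near 6 and to use one suitable library method for both lots.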